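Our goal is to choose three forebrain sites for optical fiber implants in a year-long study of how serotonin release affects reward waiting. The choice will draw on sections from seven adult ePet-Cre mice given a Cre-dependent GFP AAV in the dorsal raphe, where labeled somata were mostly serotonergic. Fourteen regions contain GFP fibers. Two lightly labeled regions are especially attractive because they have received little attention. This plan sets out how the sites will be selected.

Sites will be ranked only after their axons are verified. Cre-dependent vectors can leak into other raphe neurons, so as many as roughly one in ten ascending GFP axons may be non-serotonergic despite reassuring soma counts. If these cluster in a lightly labeled region, we could spend a year stimulating the wrong pathway. The likelihood of such clustering is unknown, so all fourteen regions will be checked.

1. We will stain each region simultaneously for GFP, serotonin transporter and serotonin.
2. We will image winding, varicose fibers in confocal stacks at 63×/1.4 and one Airy unit, accepting those that either serotonergic marker follows across consecutive planes.
3. We will express accepted length as a fraction of total GFP length, by region and animal.
4. We will record GFP-only fibers as unconfirmed, check staining against neighboring GFP-negative serotonin axons at the same depth, and look for leak in injected Cre-negative mice.

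Implants will go to the three confirmed fields with the greatest accepted axon length per tissue volume. An unconfirmed region will be ineligible, however novel it is.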